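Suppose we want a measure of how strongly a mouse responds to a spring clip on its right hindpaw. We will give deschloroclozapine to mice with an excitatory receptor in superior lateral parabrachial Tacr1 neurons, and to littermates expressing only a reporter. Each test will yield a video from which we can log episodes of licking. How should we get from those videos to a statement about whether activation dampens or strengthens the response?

Begin with what produces a count. A pinched mouse can lick, shake the paw, try to escape, freeze or carry on normally. A bout is logged only when it starts licking. Every other option contributes zero, so a low count can come from an indifferent mouse or from one responding vigorously in another way.

Let B be licking bouts during the pinch. For B alone to give the direction of the response, it must move oppositely when the response is heightened and when it is suppressed. With these neurons it does not. Silencing almost eliminates B, and activation lowers it too.

We therefore need a quantity that separates the cases. Shaking time, S, does so, falling close to zero with silencing and nearly doubling with activation. Greater pain might cause shaking that crowds out licking, or a hypervigilant mouse might be working to shed the clip. Neither account is established, and the argument requires neither.

Next, a count contains only what falls within its window. Activated mice lick for minutes after release, so we also need L, the licking after removal.

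The procedure follows from these needs. Match the groups for clip experience, and film after dosing to detect behavior caused by treatment alone. Apply the clip for 60 seconds, with 70 as the absolute limit. Continue filming for a set period longer than controls need to recover, initially five minutes. For each period, have a blinded scorer log licking bouts, licking seconds, shaking seconds, escape attempts and freezing.

Now take treated minus control for each measure. If B falls but licking seconds do not, present both. If licking and S fall, nothing replaces them and movement is normal, infer reduced pain. If B falls while S or L rises, reject the analgesic reading, and follow up with 10% mustard oil on the hindpaw and an open field test of arousal.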